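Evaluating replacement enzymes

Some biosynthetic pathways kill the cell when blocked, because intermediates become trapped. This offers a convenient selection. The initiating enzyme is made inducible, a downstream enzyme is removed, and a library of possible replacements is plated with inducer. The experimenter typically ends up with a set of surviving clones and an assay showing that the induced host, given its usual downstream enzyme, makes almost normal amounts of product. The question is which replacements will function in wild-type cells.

Rescue under induction often fails to carry over to native expression. Near-normal output with an efficient enzyme does not reveal how much activity survival requires, so the small shortfall cannot be taken as the additional load on a weak replacement.

1. Discard nonproducers and retransform the remaining alleles.
2. Compare product per cell mass and morphology with both wild type and the selection host carrying the native enzyme.
3. Construct a host with native control of pathway entry and a separate, inducible copy of the downstream gene. While inducing it, install each variant at the native locus, preserving the promoter and ribosome-binding site.
4. Plate dilution series with and without inducer, including native and unmutated foreign enzymes. Record colony size and the uninduced-to-induced count ratio. This is the decisive test, and every variant needs it.
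5. Remove the inducible copy from those that pass, excluding leaky expression, and verify production.

Report the two backgrounds separately. No general transfer rate is established, and most candidates may fail. The concern does not apply to selections already performed at native expression and gene dosage.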